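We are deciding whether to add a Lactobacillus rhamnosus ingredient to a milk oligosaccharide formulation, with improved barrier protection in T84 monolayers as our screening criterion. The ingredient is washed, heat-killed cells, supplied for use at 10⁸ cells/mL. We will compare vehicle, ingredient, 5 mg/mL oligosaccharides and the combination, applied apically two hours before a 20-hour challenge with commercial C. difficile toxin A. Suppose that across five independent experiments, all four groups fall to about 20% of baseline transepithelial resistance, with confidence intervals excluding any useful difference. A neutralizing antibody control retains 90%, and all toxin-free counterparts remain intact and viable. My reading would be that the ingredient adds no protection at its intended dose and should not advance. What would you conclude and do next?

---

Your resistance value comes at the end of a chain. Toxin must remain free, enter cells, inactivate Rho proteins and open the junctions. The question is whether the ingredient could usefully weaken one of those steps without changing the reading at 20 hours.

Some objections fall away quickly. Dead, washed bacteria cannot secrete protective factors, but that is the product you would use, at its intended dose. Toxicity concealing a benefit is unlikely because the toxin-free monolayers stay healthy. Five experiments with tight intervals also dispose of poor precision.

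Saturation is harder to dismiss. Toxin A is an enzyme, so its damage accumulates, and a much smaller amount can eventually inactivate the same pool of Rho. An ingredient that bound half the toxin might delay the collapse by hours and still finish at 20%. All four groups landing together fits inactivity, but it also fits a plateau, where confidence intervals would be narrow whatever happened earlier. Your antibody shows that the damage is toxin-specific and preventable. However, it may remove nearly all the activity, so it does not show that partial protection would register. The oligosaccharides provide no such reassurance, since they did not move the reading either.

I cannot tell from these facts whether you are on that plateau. But would the answer change your decision? Your criterion is improved barrier protection in this screen. A delay that leaves the monolayer equally damaged at 20 hours does not meet it, and nothing you describe makes a milder or shorter challenge more relevant to the product. The antibody shows that resistance can be preserved for the whole period, and your intervals exclude a useful gain from the ingredient. The possible plateau therefore limits how widely you word the result, without undermining it.

Nor is there a reason to search other bacterial doses. With live organisms, the starting number could change how they grow, ferment the oligosaccharides and condition the medium overnight. These cells are heat-killed and washed, so none of that can happen, and 10⁸ cells/mL is the concentration at which they are supplied for use. You have tested the material you would buy at the dose you would add, both alone and in the formulation.

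I would accept your reading. Record that this heat-killed preparation at its intended dose gave no useful protection against the 20-hour toxin A challenge in T84 monolayers, with or without 5 mg/mL oligosaccharides. Do not advance it, and put the next round of screening into another candidate.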